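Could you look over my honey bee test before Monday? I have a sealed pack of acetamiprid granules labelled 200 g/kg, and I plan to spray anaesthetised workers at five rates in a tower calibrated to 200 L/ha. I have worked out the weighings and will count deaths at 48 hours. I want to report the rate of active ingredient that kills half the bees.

Assay the pack first. Even sealed products can be roughly a quarter understrength or over a third overstrength, shifting every dose despite perfect weighing. Evidence on that range is limited, so measure yours.

Analyse three representative portions by validated chromatography against a certified standard, then multiply your weighings by 200 ÷ measured content (g/kg). Sample each stirred solution for analysis as you load it. Weigh sprayed discs before, during and after each series. Fit mortality against delivered rate (g/ha), which is measured concentration (g/L) × measured deposit (L/ha).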